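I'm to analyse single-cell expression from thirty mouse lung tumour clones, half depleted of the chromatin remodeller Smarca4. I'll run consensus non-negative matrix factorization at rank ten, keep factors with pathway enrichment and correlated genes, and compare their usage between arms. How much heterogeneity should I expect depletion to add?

My entry requirement describes a typical signal, so unusual real ones will fail unexamined. Microbiologists sorting bacteria with a sugar-binding protein likewise lose rare binders by insisting on detection before sorting. If my cells each derepress different genes, their factor would fail both requirements, and I'd expect to underestimate the added heterogeneity.

An unenriched, weakly coexpressed factor can mark cells that differ from one another. The evidence concerns ARID1A, so here that's only a suspicion. Before rejecting one, I'll shuffle each gene across cells and refit thirty times. A variability factor should show lower similarity among its top cells, and stronger correlation with within-clone dispersion, than shuffled factors. I'll also match depth, seek support from chromatin accessibility, and allow different genes in any replicate.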